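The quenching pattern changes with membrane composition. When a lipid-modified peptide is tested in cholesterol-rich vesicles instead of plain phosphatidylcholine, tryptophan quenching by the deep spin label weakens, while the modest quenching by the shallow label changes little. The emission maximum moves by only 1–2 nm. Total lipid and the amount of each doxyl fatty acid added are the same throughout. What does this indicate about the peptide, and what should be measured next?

On its own, this does not show that the peptide has moved. The likeliest explanation is that cholesterol has changed the probes' behaviour. It orders and thickens the bilayer, altering how much doxyl fatty acid enters and how often the deep label reaches the interface. The nearly constant emission maximum and shallow quenching both fit a tryptophan in much the same environment. Shallower insertion comes second, and weaker binding third, since that should reduce quenching by both labels.

Measure probe incorporation first. EPR of each label in both vesicle types separates sharp free-probe lines from the broader membrane signal. If incorporation differs, compare quenching at equal membrane concentrations. Without EPR, use spin-labelled phosphatidylcholines mixed into the film at about 10 mol%, which fixes the amount present.

Then run a transmembrane helix with a central tryptophan in both compositions. If its deep quenching also falls, that points to the probes. Check your peptide's bound fraction by flotation, and measure acrylamide quenching in buffer and at saturating lipid, subtracting vesicle blanks for each composition. If the bound peptide emits near 350 nm and keeps most of its acrylamide quenching, the deep label was probably reaching a surface tryptophan all along, so don't calculate a depth from it.

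Greater acrylamide exposure with cholesterol at equal binding, together with a loss of deep quenching beyond the control's, would support a shallower tryptophan. Even then, the result would not locate the lipid anchor.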